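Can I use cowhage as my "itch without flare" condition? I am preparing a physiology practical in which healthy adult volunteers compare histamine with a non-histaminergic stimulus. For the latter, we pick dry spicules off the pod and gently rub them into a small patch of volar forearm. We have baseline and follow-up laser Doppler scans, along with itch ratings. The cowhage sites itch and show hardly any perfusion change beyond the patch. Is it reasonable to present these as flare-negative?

Yes, that reading is sound. Cowhage becomes a problem when its extract is injected. It then produces a broad axon-reflex flare, apparently by reaching deeper mechano-insensitive C-fibres, and you would need to switch to β-alanine or dilute BAM8-22. You are rubbing in dry spicules, which act superficially and normally give itch with very little surrounding vasodilation. Keep your stimulus as it is.

To put a number on each image, count the pixels whose increase exceeds baseline noise and multiply by the area of one pixel. Scans at 1.5 and 3.5 minutes are suitable, and you should report the larger area. About 1 cm² is a reasonable starting boundary for widespread flare. A purely local spicule response can slightly exceed that, so compare borderline images with your histamine sites and with a control patch rubbed without active spicules.

People vary, so look again at any site where perfusion spreads outward or peak itch stays below 1 on a 0–10 scale. You can present the rest to your class as itch without widespread flare.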